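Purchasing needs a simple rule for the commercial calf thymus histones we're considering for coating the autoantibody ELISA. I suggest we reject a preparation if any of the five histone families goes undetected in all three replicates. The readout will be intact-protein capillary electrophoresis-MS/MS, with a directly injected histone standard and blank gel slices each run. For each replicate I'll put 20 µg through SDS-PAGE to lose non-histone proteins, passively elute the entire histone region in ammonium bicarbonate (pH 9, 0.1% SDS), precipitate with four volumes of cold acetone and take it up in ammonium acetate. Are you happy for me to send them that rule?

The mass spectrometer will report histones that reach the capillary in a soluble, ionizable form, whereas purchasing will take the result as a statement about what was in the supplier's bottle. Between the two, every family has to leave the gel, precipitate in acetone, redissolve in ammonium acetate and arrive sufficiently free of SDS to be seen.

Some explanations for a false absence are already covered. Twenty micrograms is ample for detecting major components if recovery is reasonable, and cutting the entire histone region should include the slower-running H1. The directly injected standard shows that the instrument can separate and identify histones, while blank slices reveal contamination and carryover. Neither control, however, shows that a histone loaded on the gel comes out at the other end.

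That recovery cannot be assumed to be equal across families. Histones are very basic and rely on bound SDS to elute well at pH 9. Acetone then has to remove that detergent while bringing down small amounts of protein, and the pellet must dissolve in a mild buffer. H3 and H4 are prone to aggregation and could stay in the pellet, while the highly soluble, lysine-rich H1 may behave differently at precipitation. Residual SDS could also spoil separation and suppress weak signals. I can't say which family, if any, would disappear, but such a loss would tend to recur in all three replicates. Requiring three misses protects against random failure while letting a systematic one reject good material from every supplier.

Please hold the rule until you have put 20 µg of a standard known to contain all five families, in roughly the expected proportions, through the whole procedure in triplicate. If all five are clearly detected each time, send the rule as written. If any drops out, the gel workflow cannot support rejection for that family, so analyse the preparations directly after desalting, as the injected standard suggests you can, and base the rule on that measurement instead.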